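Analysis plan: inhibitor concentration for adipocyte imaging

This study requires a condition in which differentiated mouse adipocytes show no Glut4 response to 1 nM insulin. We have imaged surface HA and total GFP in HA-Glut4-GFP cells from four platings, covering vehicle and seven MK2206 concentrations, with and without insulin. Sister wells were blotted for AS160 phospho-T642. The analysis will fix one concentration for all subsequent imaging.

We will select the dose from translocation alone, taking the lowest at which the insulin-induced gain in background-corrected HA/GFP is at most 10% of the gain with vehicle. Blots will document Akt inhibition but carry no cutoff, since a strong T642 band can outlast the entire Glut4 response and requiring its loss would inflate the dose.

Acceptance will require that cells expressing inhibitor-resistant Akt2-W80A translocate normally at this concentration. Evidence across laboratories is inconsistent, so the analyst should also overlay the phosphorylation and translocation curves to check whether they separate here.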